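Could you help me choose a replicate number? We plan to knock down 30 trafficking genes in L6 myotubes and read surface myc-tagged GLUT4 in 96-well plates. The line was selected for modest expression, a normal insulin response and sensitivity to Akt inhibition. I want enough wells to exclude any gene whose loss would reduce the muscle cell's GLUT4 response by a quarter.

Your calculation assumes that a change in the native protein produces an equal change in its stand-in. The line's credentials cover hormone and drug responses, though, and you will be removing gene products. A proxy can pass one kind of test and barely register another, and replication then gives you a precise estimate of the wrong quantity. If the myc signal under-reports, you will confidently exclude real regulators.

In 3T3-L1 adipocytes, tagged GLUT4 can look normal in abundance, location and inhibitor sensitivity while largely missing knockdown effects on endogenous GLUT4. The reason is unknown and the evidence covers one construct, so in L6 this is only a suspicion.

Spend your first plates settling it. Deplete about ten regulators known to act in muscle cells, in both parental and tagged myotubes, confirming similar depletion. Surface GLUT4 antibodies that work in adipocytes fail in L6, so measure the parental cells by plasma membrane fractionation, supported by glucose uptake. Stain surface transferrin receptor in both lines as an endogenous control. Divide each signal by its non-targeting control and regress reporter-line responses on parental ones. If the GLUT4 slope approaches one, with scatter no greater than replicate noise explains, use that noise to set your well number. Retest important exclusions in parental myotubes.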